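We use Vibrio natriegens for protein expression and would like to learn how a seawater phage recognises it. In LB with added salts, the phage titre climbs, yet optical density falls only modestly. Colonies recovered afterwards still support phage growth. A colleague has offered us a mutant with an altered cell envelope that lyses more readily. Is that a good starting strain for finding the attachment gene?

Results like yours can arise when cells expose only a little receptor. Enough become infected to raise the titre, while the rest keep dividing and bury any true mutants. Try changing the medium before using the envelope mutant, because a different background can yield resistance genes unrelated to attachment.

Set up your original strain in salted LB and in suitably salted minimal media with different carbon sources. Use cells at the growth phase you intend to infect, starting at 10⁵ CFU/mL, with and without an equal number of phage. Record optical density for 24 hours and calculate infected curve area divided by control curve area. Take a medium with a low value and obvious clearing.

Stay in that medium for precultures, selection, purification and all confirmation, since returning to LB could hide the difference between parent and mutant. Sequence independent resistant isolates with the parent, then check that they adsorb poorly and that complementation restores binding and plaques.

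This rests on few phages, and reports disagree, so test your old colonies for sensitivity in the chosen medium.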